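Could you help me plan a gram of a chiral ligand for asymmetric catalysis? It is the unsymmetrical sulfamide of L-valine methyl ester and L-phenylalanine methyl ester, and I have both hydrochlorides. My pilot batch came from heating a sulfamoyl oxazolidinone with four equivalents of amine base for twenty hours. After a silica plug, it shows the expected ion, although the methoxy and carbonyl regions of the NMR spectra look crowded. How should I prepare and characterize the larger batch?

Switch to a sequence in which the amino esters never meet base while hot. Prolonged heating with base can invert their α-carbons, probably by reversible deprotonation, so your crowded spectra may show two diastereomers. For independent inversion of fractions p and q, the unwanted share is p(1−q) + q(1−p). Just 10% at each centre gives 18%. The mass stays the same, and a plug is unlikely to help.

Try the following on a small portion first.

1. Heat the valine ester hydrochloride, about 2 M in acetonitrile, with 3.3 equivalents of sulfuryl chloride for 24 hours, between 60 °C and reflux. Add no base, work in a hood, and trap the acidic gases.
2. Evaporate, stir with ether for an hour, filter and concentrate. Carry this sulfamoyl chloride straight on.
3. Dissolve it at about 0.14 M in dichloromethane with 1.1 equivalents of the phenylalanine ester hydrochloride. Chill in ice, then add about 1.3 equivalents of triethylamine. Full neutralization needs about 2.1, so add more in the cold if the reaction stalls.
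4. After 30 minutes at room temperature, wash with 1 M hydrochloric acid and brine. Save some crude product and chromatograph the rest.

Examine the pilot batch and both new samples for paired α, β and carbonyl carbon signals, allowing for some overlap. Take ratios from resolved methoxy or NH protons, or from HPLC. Spike in a reference made with D-valine ester to prove that your method separates the diastereomers. Use LC-MS to rule out symmetrical sulfamides and chiral HPLC to establish enantiomeric purity before any catalysis.

Evidence for this scrambling is limited to aspartate and glutamate derivatives, and the cause is untested. Your own measurements must therefore decide whether either batch is fit to use.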